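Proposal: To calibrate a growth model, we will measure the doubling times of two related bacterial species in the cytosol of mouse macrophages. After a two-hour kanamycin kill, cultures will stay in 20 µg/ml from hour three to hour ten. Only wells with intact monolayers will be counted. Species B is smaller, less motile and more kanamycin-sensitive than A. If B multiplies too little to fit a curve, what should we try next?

Review: Many readers would blame detached macrophages for low counts, but your monolayer criterion covers that.

Before extending the time course, notice that a growth inhibitor is present throughout the period in which you measure growth. Only a cell membrane separates it from your subjects, and living cells carry dissolved material inward all the time. A small leak, sustained for hours, can become a treatment in its own right.

Here the macrophages probably take up kanamycin by pinocytosis. Both doubling times would come out too long, B's especially, and the model would absorb drug sensitivity as though it were a property of life in the cytosol. A longer incubation would only prolong the exposure.

The next thing to try is omitting the maintenance dose, and I would do so from the outset. Seven hours at 20 µg/ml can lower intracellular counts even when that concentration hardly kills in medium, and no correction factor is known. Verify that your two-hour kill is complete for both species. Then wash each well of a 24-well plate three times with 1 ml of warm drug-free medium, lyse the baseline wells, and give the others 500 µl of medium with no antibiotics, including penicillin and streptomycin. Plate supernatant at every time point. If its count becomes substantial relative to the lysate, improve the washes, replace the medium periodically, or fit a shorter interval.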